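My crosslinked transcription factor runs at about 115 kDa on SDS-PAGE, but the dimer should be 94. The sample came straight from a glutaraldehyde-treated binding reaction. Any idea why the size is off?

It is probably still your dimer, since a 20% discrepancy is common after crosslinking. I would consider these causes in order:

1. Crosslinked chains are branched and bind SDS differently, so linear markers size them poorly. Titrate glutaraldehyde from about 0.002 to 0.05%. If this is the first band above the monomer, it is very likely the dimer.
2. DNA from the binding reaction may stay with the fixed protein in SDS, adding about 20 kDa for 30 bp. This happens with p53, but may not with your factor. Compare a no-DNA reaction, or treat with Benzonase and magnesium before adding SDS, though bound DNA may be protected. More directly, use labelled DNA, load unheated, run cold and scan before staining.
3. A monomer may be linked to another protein. If your buffer contains BSA, 47 plus 66 kDa is suspiciously close, so leave it out.

You can test all three on one gel. If you need a true mass, use mass photometry or SEC-MALS.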